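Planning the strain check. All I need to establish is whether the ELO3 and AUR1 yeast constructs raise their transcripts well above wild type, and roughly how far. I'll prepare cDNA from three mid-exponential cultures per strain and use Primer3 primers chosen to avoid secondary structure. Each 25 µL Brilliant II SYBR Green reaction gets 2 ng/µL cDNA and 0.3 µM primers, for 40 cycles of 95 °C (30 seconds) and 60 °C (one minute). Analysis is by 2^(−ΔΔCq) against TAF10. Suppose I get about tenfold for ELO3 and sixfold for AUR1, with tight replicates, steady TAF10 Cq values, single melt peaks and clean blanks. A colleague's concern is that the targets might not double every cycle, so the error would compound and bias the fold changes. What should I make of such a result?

The efficiencies have not been measured, so the calculation does assume doubling. However, the error compounds only over the difference in Cq between strains, because the same primers are used in both and the shared cycles cancel. Tenfold corresponds to about 3.3 cycles and sixfold to about 2.6. TAF10 is steady, so its efficiency contributes almost nothing.

At 90% efficiency, or 1.9-fold per cycle, the true changes would be roughly 8.4-fold for ELO3 and 5.3-fold for AUR1. Even at a poor 80%, they would be roughly 7-fold and 4.6-fold. To bring either down to twofold, amplification would have to be only about 1.2- to 1.3-fold per cycle, which would not give usable curves within 40 cycles. My colleague is right about the assumption, but it cannot change the answer I need.

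Both constructs raise their transcripts well above wild type. I'll report approximately tenfold for ELO3 and sixfold for AUR1, calculated by 2^(−ΔΔCq) against TAF10, with the spread across the three cultures, and proceed with the strains.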